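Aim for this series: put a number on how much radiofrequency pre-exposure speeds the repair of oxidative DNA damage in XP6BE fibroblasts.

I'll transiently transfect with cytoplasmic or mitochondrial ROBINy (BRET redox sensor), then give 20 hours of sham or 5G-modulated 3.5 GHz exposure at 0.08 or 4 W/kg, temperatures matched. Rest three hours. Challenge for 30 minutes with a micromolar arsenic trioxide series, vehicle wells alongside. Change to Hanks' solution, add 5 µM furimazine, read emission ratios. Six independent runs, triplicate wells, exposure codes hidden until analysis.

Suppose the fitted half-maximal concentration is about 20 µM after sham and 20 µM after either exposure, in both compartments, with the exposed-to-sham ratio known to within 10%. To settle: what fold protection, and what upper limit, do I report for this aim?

I first need to ask what this method was built on. Pre-exposure and challenge experiments on DNA protection traditionally use repair-competent cells, such as lymphocytes, and score chromosome or DNA damage. They rely on the cells having the relevant repair pathway and on the signal coming from DNA. XP6BE cells have defective XPD and therefore impaired nucleotide excision repair. That limits generalization, but most oxidative lesions go through base excision repair, so the genotype alone would not defeat the aim.

The source of the signal matters much more. ROBINy is a protein reporting the redox state around it. To use it as a proxy for repair, I would need lesion removal to change its emission ratio, and there is no such dependable link. A cell could repair DNA twice as fast and give exactly the same arsenic curve. A single reading just after the challenge also provides no recovery time course. Even a direct DNA measurement at that point would mix damage formation with removal.

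The half-maximal concentrations give 20/20, or 1.0, with an upper bound near 1.1 if the 10% describes the confidence interval. That is a useful constraint on the sensor's sensitivity to arsenic, although I would also compare baselines and maximal responses, which can change without moving the midpoint.

I would therefore report no fold protection and no upper limit for DNA repair, because it was not measured. I can report that pre-exposure left the half-maximal concentration for the redox response unchanged in both compartments, at a ratio of 1.0 (about 0.9 to 1.1). To meet the aim, I would give a brief oxidant pulse, wash it out, and follow lesions by Fpg- or OGG1-modified comet assay from time zero over several hours. After accounting for initial damage, the exposed-to-sham ratio of removal rates and its upper confidence bound would be the numbers to report.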